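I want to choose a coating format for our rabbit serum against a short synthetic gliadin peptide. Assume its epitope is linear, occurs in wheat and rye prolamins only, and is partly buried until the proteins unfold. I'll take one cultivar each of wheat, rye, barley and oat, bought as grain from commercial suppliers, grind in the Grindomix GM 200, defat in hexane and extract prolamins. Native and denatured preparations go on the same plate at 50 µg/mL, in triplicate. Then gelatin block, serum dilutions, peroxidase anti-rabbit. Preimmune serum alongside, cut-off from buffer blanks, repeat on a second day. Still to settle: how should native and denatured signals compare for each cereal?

Comparing native and denatured coatings works best with water-soluble, folded proteins that stay distinct on the plate and adsorb equally well in both states. Prolamins only partly qualify. They are poorly water-soluble and have flexible repetitive regions, and alcohol extraction and adsorption to polystyrene may expose some of the buried epitope. However, extraction without reductant preserves their disulfide-stabilized domains. Given the assumed burial, this should narrow the difference more readily than erase it.

Equal concentrations also need not give equal coatings. At 50 µg/mL, protein is well in excess of typical plate capacity, so modest solubility losses matter little. Reversing the comparison would take substantial interference with adsorption, most plausibly from SDS carried into the wells.

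Stray wheat or rye in the barley or oat could mimic cross-reactivity. On a saturated surface, though, a trace contaminant occupies roughly its share of the protein, so it might edge above a buffer-derived cut-off in concentrated serum but would not approach the wheat curve. Whole grain can also be hand-sorted, and the oat and barley ground first in a clean mill.

Wheat and rye should therefore be positive in both formats, with stronger signals after denaturation, although the gain may be modest and differ between them. Barley and oat should stay near preimmune background in both. Denatured coating is the reasonable choice, prepared without detergent carryover, with the formats compared at serum dilutions below the signal plateau.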